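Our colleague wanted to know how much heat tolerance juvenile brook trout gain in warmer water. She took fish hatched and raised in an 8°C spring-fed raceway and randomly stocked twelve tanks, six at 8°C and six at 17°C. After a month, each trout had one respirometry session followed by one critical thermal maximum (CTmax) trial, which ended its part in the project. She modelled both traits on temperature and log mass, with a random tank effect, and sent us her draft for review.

The first thing most analysts would try is this same comparison of treatment groups, and here it is correct.

We considered whether the cold readings could contain a remnant of earlier warmth. That can happen when the same fish are acclimated and tested warm before being tested cold, and warm holding before an experiment may matter too. CTmax can stay elevated and metabolism depressed for a month or longer, making the tolerance response look too small and the metabolic response too large. In that situation we would ask for a longer cold period and, where both orders were run, a comparison of orders at each temperature.

Her trout came from 8°C water, received one treatment each, and faced their only heat trial after respirometry. The cold group had no earlier warmth to retain.

She should keep `trait ~ temperature + log(mass) + (1 | tank)`, with metabolic rate logged, make the usual residual checks, and report the temperature effects with confidence intervals. They estimate the average response, which is what she set out to learn.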